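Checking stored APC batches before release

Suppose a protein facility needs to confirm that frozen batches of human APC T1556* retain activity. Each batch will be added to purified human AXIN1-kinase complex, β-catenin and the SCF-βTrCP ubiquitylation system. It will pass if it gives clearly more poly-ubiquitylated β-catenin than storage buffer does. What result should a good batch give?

Partially inhibit GSK3 in all test reactions before judging any batch. With the kinases fully active, expect even good T1556* to show no clear gain over buffer, so sound material could fail.

Choose the dose by titrating CHIR-99021, alongside vehicle, with wild-type APC and without APC. At 5 mM ATP and 150 nM AXIN1-kinase complex, use 5 µM and stop at 30 minutes. Wild type should then stimulate about sixfold, and good T1556* about half as much. Set the release threshold against buffer containing the same inhibitor dose.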